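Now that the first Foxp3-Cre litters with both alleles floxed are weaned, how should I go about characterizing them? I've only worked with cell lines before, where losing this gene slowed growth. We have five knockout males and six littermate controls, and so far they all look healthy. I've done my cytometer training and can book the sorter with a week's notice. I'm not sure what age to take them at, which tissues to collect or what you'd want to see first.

First I'd confirm that the gene is deleted in Tregs and intact elsewhere. Book the sorter and test Tregs, conventional CD4s and CD8s by genomic PCR, plus western or qPCR. Foxp3-Cre can leak, so check ear DNA for the deleted allele too.

Take three knockouts and three controls at eight to ten weeks. Weigh the rest weekly until about six months, since partial Treg defects can emerge slowly. Scaly tails, crusted eyelids, diarrhea or weight loss are reasons to take them sooner.

Collect thymus, spleen, and peripheral and mesenteric nodes, and count the cells. Fix skin, lung, liver, pancreas and colon in formalin. Stain about two million cells for viability, TCRβ, CD4, CD8, Foxp3, CD25, CD44, CD62L and Ki67 using a Foxp3 fixation kit, practicing on a spare mouse first.

The most telling results are Treg numbers and whether conventional T cells have become CD44-high and CD62L-low, which suggests failing suppression. Given your growth phenotype, look for fewer Ki67-positive and effector Tregs. If those look normal, check deletion in CD44-high Tregs separately, since undeleted cells may have outgrown the mutants.

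Include Cre-only controls in future litters, because the common YFP-Cre allele is mildly hypomorphic. If yours is that X-linked knock-in, also breed floxed females heterozygous for Cre. Their knockout and normal Tregs compete, often exposing defects that healthy males hide.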